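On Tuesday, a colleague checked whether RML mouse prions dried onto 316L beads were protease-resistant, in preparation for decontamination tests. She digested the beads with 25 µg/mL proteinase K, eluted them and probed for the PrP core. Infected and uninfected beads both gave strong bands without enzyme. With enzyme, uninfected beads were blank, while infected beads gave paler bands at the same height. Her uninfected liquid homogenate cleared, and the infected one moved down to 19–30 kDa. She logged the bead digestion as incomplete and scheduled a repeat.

Compare the two digested bead lanes first. Strong normal PrP signal disappeared from uninfected steel, so the enzyme worked on that surface. Both homogenate controls also behaved correctly. The signal remaining on infected beads should therefore be logged as resistant PrP.

She expected a downshift, but PrP digested on steel can lose intensity while keeping its position. Treating that as failure would hide contamination in her later cleaning tests. Since support for this pattern is still slim, she can check the beads for seeding activity by real-time quaking-induced conversion.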